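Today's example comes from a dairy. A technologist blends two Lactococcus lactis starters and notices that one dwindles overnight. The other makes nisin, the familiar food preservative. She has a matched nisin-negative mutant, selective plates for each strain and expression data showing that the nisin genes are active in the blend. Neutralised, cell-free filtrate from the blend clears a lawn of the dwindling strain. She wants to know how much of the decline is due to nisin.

Ordinarily we would grow the strains together under conditions that switch the genes on, and then count. The weakness of that plan is that expression does not guarantee release. Think of syringacin M, which probably remains inside its producers even when transcription is high. To see it act, you dry an established mixed culture, freeing the protein, and allow regrowth on fresh medium.

Does our technologist face that obstacle? Look at her filtrate. It contains no cells, yet it inhibits the competitor, just as we expect of nisin, which has its own exporter. The activity is already outside under her working conditions. She has no reason to dry anything, and the standard competition will serve.

She should pair the sensitive starter with the producer in one set of tubes and with the mutant in another, using equal inocula. Next morning, she plates both sets and takes the base-ten logarithm of the sensitive count with the mutant divided by that with the producer. Provided the two partners grow and acidify alike, this measures nisin's contribution, with each unit representing a factor of ten.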